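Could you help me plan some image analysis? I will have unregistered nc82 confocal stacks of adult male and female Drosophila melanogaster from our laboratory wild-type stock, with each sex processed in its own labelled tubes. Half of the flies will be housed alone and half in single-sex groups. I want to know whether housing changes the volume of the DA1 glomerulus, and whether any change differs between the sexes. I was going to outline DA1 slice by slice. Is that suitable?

Yes, outline DA1. Looking only at glomeruli falls short when the task is to sex pooled or unlabelled brains, because the protocerebral ring, arch and lateral junction carry stronger statistical evidence of male enlargement. Your question is about the size of DA1 itself, and your tubes already give you the sex. The shape of the protocerebrum cannot supply a glomerular volume.

1. Match the flies for age and rearing conditions. Use several independent housing vials for each condition, and carry sex, housing and vial labels through to the image files.

2. Fix, stain and mount all groups in the same way, with every group represented in each batch. Processing can shrink tissue, so it must not vary with housing.

3. Image the whole depth of the antennal lobes with the same objective and slice spacing. Confirm that the voxel dimensions are stored correctly.

4. Ask someone to code the files. Exclude torn lobes or unreadable boundaries by rules that you set before seeing the groups.

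5. Identify DA1 with an antennal lobe atlas and trace its boundary on every slice in which it appears. Work in the original stacks, since warping to a template changes volumes.

6. Calculate volume as the sum of the outlined areas multiplied by the slice spacing. Average the left and right sides so that each fly contributes one value. Retrace a few coded stacks to see how repeatable your outlines are.

7. If you also want to know whether a change is specific to DA1, trace the whole antennal lobe and report DA1 as a fraction of it, alongside the absolute volume.

8. Decode the files and fit volume against housing, sex and their interaction, allowing for vial and batch. The interaction tells you whether the housing effect differs between the sexes.

Go ahead with your tracing plan, and report the housing difference for each sex with its confidence interval.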